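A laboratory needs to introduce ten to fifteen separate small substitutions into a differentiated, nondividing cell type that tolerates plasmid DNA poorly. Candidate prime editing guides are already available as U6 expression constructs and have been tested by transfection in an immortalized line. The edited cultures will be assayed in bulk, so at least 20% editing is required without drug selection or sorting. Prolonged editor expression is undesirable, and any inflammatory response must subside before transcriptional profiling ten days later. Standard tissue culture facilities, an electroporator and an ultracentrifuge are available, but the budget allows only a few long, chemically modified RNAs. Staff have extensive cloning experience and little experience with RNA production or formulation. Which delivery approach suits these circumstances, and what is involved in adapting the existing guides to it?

Prime editor engineered virus-like particles (PE-eVLPs) are the best fit. They deliver short-lived ribonucleoprotein to nondividing cells, and each new edit needs only cloning, whereas mRNA electroporation would require ten to fifteen expensive synthetic guides.

Keep each target site, primer binding site and template, but reclone them as epegRNAs with a protective 3' motif and the aptamer scaffold matching the packaging system: MS2 for v3 or com for v3b. Unadapted guides load less efficiently. While recloning, drop any extra 5' G added for U6 transcription, since it can reduce particle loading and editing. Use the native 20-nucleotide spacer or replace its first base with G. The benefit varies by target, so compare with an extended version in your pilot.

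Adapt any nicking guides too, then confirm activity by transfection. Immortalized lines can overpredict editing, so consider shorter templates for low nucleotide pools and nearby silent changes to evade mismatch repair.

Cotransfect 293T cells with guide, packaging and VSV-G plasmids, harvest at about 48 hours, filter at 0.45 µm, and concentrate at least 100-fold through 20% sucrose at roughly 100,000 × g for two hours. Titrate two or three guides and a positive control on the actual cells first, since 20% is not assured. Change the medium the next day, and check interferon-stimulated genes at day ten against untreated and nontargeting particle controls.

If even the positive control edits poorly, try another envelope. Reserve the synthetic RNA budget for a few stubborn edits, electroporating those guides with purchased editor mRNA.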